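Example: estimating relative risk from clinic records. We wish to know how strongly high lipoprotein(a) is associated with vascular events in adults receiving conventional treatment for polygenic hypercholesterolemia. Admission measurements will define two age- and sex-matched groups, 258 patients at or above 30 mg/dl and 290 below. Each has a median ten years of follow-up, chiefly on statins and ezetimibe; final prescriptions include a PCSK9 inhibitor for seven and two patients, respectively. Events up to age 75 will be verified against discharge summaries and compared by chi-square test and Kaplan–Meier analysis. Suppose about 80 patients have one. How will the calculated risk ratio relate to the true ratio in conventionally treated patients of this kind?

The calculated risk ratio should approximate the true ratio in conventionally treated patients, within sampling error.

The groups are matched for age and sex, followed equally long and assessed against the same kind of records. One might wonder about the PCSK9 inhibitors, which lower both Lp(a) and vascular risk and were prescribed more often in the high group. However, group membership was fixed by admission values, and only 2.7% of the high group and 0.7% of the low group received one. At the overall risk of about 15%, seven patients would contribute roughly one event, or perhaps two or three if they were especially high-risk. Reducing that by roughly a fifth, even for the entire follow-up, removes about half an event at most and lowers the ratio by around 1% or less.

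By comparison, 80 events give a 95% confidence interval extending roughly 1.5-fold either side of the estimate. We therefore keep all 548 patients, divide the proportion with an event in the high group by that in the low group, and report the ratio with its interval.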